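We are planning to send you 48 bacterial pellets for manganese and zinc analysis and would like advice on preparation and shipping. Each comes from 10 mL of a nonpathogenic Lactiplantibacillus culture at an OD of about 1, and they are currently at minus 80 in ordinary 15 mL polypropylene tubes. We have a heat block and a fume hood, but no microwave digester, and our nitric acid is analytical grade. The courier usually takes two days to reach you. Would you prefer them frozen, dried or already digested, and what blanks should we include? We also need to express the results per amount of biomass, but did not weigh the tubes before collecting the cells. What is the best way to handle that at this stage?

Frozen is best, since digesting them yourselves risks adding zinc from analytical grade acid. I can't receive samples myself, so confirm these details with the analytical lab.

1. Keep the pellets in their tubes, bagged and labelled, and ship early in the week with enough dry ice for four days, typically 5 to 10 kg, in a vented, insulated box marked UN1845. Drying at 60 to 80 °C is a good alternative if dry ice is impractical.
2. Include three empty tubes from the same lot, three taken through your harvesting procedure without cells, and samples of medium and wash buffer.
3. Tell the lab whether the pellets were washed, because MRS is rich in manganese and carryover inflates results. Don't wash them now, as thawed cells can leak metals.
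4. Normalise to recorded OD multiplied by volume. To convert to dry mass, grow three matching cultures, then wash and dry 50 mL of each to constant weight in preweighed vessels. Your pellets probably contain only 3 to 5 mg dry mass, too little to determine reliably by weighing the tubes afterwards.
5. Ask for phosphorus and sulfur in the same digest as biomass proxies, especially if individual ODs weren't recorded. Sulfur is the safer choice if you washed with phosphate buffer or your strains accumulate polyphosphate.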